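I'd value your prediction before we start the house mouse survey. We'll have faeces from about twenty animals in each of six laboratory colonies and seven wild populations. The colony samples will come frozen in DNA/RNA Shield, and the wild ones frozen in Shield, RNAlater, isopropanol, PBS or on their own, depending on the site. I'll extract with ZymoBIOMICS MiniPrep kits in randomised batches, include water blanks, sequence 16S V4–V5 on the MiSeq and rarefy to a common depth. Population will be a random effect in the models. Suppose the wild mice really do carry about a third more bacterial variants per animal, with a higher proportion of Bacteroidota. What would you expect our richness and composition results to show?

The obvious expectation is that you'll recover what is there, with higher richness and more Bacteroidota in the wild mice. A third more variants is a substantial difference, and twenty animals per population should estimate each population's mean well.

What gives me pause is that all the colony samples are in Shield while the wild ones are in a mixture of media. Preservatives can change how readily different bacteria yield DNA, and randomising extractions won't remove that. To overturn the result, though, storage would have to erase about a quarter of the wild animals' detectable variants, or consistently pull their Bacteroidota down to colony levels, across most of the sites.

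That seems unlikely. Everything is frozen, which stops the growth that most distorts stored faeces, and everything goes through the same bead-beating extraction, which limits differences in lysis. I'd expect the media to shift relative abundances modestly while leaving the list of detectable variants largely intact. Those shifts should be small beside the differences between mouse populations, and several different media are unlikely all to push equally in one direction. They will mostly add some scatter among wild sites, which enters your population-level variance. The wild samples in Shield also give you a direct comparison with the colonies in the same medium.

So I'd expect wild mice to show roughly 30% higher observed richness, perhaps somewhat less if the extra variants are rare and you rarefy shallowly. Their Bacteroidota share should be higher, and wild and laboratory samples should separate on ordination, with clustering by population within each. Some populations may overlap, and your confidence intervals will reflect seven populations against six. The straightforward prediction holds, and both real differences should come through.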